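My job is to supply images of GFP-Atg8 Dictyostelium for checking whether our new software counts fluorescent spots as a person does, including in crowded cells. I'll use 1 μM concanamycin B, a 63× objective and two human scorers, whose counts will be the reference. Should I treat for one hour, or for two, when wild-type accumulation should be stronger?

Picking an exposure for its big response makes me pause. An inhibitor left on longer may disturb other processes, whose output then gets booked to its target. At two hours, concanamycin can alter counts even without autophagy, probably because the reporter also marks aggregates or other membranes. For a flux measurement, I'd take the minimum time from wild-type accumulation and the maximum from the first response in an autophagy-null strain.

But that error needs me to claim something about where the spots came from, and I'm only asking whether software and people count the same ones. Some may well be aggregates. Both will see those in identical images, so their origin can't change the verdict.

I'll treat for two hours, with no null strain, and collect cells ranging from sparse to crowded. Then I'll have them scored blind and plot the software's count against the human count, cell by cell.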